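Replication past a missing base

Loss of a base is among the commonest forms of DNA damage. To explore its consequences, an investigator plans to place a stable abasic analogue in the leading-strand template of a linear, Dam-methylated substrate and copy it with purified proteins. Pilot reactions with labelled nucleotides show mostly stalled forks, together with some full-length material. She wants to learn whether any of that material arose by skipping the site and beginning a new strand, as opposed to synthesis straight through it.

Skipping leaves a single-stranded gap, whereas direct bypass leaves duplex that restriction enzymes can cleave. It is tempting to cut as close to the damage as possible, so as to save every gap. Yet some lagging-strand daughters remain uncut about 20 nucleotides downstream and would be scored as restart. Because re-priming gaps can be longer than 85 nucleotides, cutting farther out can remove most of these impostors while preserving genuine products.

Build the substrate with unique sites for three duplex-specific enzymes at approximately 20, 50 and 85 nucleotides after the analogue. Allow a long downstream arm, so that daughters unwound without restart run ahead of full-length DNA. Placing the lesion 3 kb from an origin-proximal cutting site and 6 kb from the end gives easily distinguished strands: a stalled strand of 3 kb and a restart strand of 6 kb less the gap.

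Replicate with label, omitting ligase, and make the origin-proximal cut to give leading strands a common end. Recover the 9 kb band from a native gel by electroelution. Divide it into three portions, each receiving DpnI to remove unreplicated DNA. Supplement these with the closest enzyme, the closest pair or the whole set. Resolve each digest natively, then in a denaturing second dimension.

The strands released from the resistant band establish its identity. Re-primed daughters yield both predicted lengths, while lagging-strand daughters yield Okazaki fragments a few hundred nucleotides long. A distant restriction cut cannot make this distinction, since both are double-stranded in that region. Take the least extensive digest that abolishes the fragments and leaves the two long strands. Confirm that both vanish on lesion-free DNA and when an essential firing factor is withheld, because labelling can occur without replication.

The spacing derives from qualitative observations in a single yeast system and needs this calibration for each new lesion. Gaps that stop short of the last site used are missed, so the result is a lower limit on restart.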